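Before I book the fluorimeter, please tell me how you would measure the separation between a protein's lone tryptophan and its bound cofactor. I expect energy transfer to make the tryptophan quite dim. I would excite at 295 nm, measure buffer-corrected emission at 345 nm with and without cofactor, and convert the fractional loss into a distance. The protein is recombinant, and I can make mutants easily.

Start by making a mutant with no tryptophan. Your efficiency, E = 1 − F(with cofactor)/F(without), assumes that residue supplies all the light. Yet the flavin-binding BLUF domain of AppA fluoresces substantially at your wavelengths when it has no tryptophan left. I can't tell in advance whether yours does, but a steady background would lower E and lengthen your distance, despite the buffer correction.

1. Measure buffer, protein and mutant with and without cofactor, keeping concentration, pH and settings equal. If the mutant's net signal is negligible beside your dimmest sample, calculate as planned.
2. If it emits, repurify it. If that cures it, treat both proteins alike and repeat.
3. Otherwise, titrate it from about pH 6 to 9, within its folded range. If emission and 295 nm absorbance rise reversibly, suggesting ionized tyrosine, retest at a lower pH that preserves function.
4. For remaining background, try 7-azatryptophan at your site, with excitation at 310 nm and detection at 380 nm.

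Once labelled protein proves active and unlabelled protein shows no band there, recalculate the Förster radius for the new donor and take your distance from the label.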